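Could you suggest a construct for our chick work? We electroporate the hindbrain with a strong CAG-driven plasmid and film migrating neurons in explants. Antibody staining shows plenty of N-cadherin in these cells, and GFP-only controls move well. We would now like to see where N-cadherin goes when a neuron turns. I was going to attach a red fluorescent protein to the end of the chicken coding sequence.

Delete extracellular repeats EC2–EC4 and put your red protein in place of the cytoplasmic tail. Leave the signal peptide, prodomain, EC1, EC5 and transmembrane segment intact, along with the short charged stretch just inside the membrane. This protein is meant to pair sideways with the neurons' own N-cadherin without gripping neighbors or the cytoskeleton.

Your planned fusion would add working cadherin, which can stall neurons. Don't settle for cutting the ectodomain alone. That gives you the layout of a dominant negative, whose tail probably draws catenins away from native cadherin, and cells can stop while looking perfectly well.

The evidence is thin and comes from zebrafish granule cells with timed induction, so test tolerance under CAG in chick. Your brightest neurons should match unlabeled neighbors in departure, speed, heading and any chain formation. Include an ectodomain-deleted, tail-bearing control to show that you can detect disruption. Then check colocalization and co-immunoprecipitation with green-tagged full-length N-cadherin. When filming turns, counterstain membranes so that you don't mistake vesicles for surface clusters.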